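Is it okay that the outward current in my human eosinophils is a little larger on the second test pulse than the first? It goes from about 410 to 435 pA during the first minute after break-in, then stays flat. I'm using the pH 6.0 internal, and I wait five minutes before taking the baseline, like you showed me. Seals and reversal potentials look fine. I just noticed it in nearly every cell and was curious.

Yes, that's fine. A rise of about 6% that levels off within a minute is ordinary settling after break-in, and it is over well before you take your baseline.

The most likely reason is that your pH 6.0 internal is still exchanging with the cytoplasm. An eosinophil starts out near neutral pH, and as the pipette buffer diffuses in, the inside becomes more acidic. That increases the outward driving force on protons and shifts channel activation toward more negative voltages, so the same test pulse gives more current. Eosinophils are small and equilibrate quickly, so much of the change has probably happened before your first pulse, and you are catching the end of it. You see it in nearly every cell because they all go through the same exchange. A slight improvement in access just after break-in can contribute too.

Keep the five-minute wait and carry on as you are. A handy way to document a stable baseline is to check that the last three to five pulses before any treatment agree within about 5%, then use their average as your control value. Leave the first minute out of that average, and use the same waiting time and pulse interval in every cell so that the comparisons stay fair.

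If you're curious to see the process, overlay the first trace with one taken at five minutes and scale them to the same peak. The later one may activate a little faster, which is what you would expect from a more acidic interior, although with a change this small the difference could be hard to see. With good seals, the expected reversal potential, and a flat baseline, these are recordings you can use with confidence.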